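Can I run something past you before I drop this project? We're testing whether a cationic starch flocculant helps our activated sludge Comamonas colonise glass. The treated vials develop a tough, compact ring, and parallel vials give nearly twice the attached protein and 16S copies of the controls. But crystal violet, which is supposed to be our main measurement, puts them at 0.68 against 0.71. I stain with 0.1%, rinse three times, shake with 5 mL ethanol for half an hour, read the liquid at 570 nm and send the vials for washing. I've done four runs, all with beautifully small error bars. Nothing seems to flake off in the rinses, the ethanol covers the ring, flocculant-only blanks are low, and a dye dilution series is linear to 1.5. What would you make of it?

Don't drop it. My best bet is that ethanol is leaving crystal violet trapped in that tough ring, and your missing signal is going off to be washed with the vials. Protein and 16S both point to nearly twice the biomass, and none of your checks tests extraction: the dilution series only shows that dissolved dye reads linearly, and incomplete recovery can be very reproducible.

On the next run, keep the vials:

- Do your usual ethanol extraction and reading, drain the vials and look at the rings against white paper. A treated ring that is still purple is the giveaway.
- Add 5 mL of 10% acetic acid to treated, control and flocculant-only vials, even those that look clean, cap them and shake gently for an hour. Read at 570 nm against the same solvent.
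- If colour remains, repeat with fresh acid in all vials until readings approach the blank. For a stubborn ring, try 30% acid, or scrape or bath-sonicate it into the liquid, spin out the debris and read again.
- Convert each extract to dye mass using standards in the matching solvent, and add them up.

If the treated vials give up substantially more in the later extracts, you have your explanation. Use the full sequence for all vials, diluting to stay below 1.5, and report both fractions and their total. The four earlier runs show only that ethanol-extractable dye was similar and can't be corrected afterwards, so repeat them.

If the rings come out of ethanol colourless and the acid releases little, the dye probably isn't getting in or binding. Cationic starch could occupy the negative sites that crystal violet binds to, which a low flocculant-only blank wouldn't reveal. Test that by giving mature control rings a brief flocculant exposure just before staining. A lower signal suggests competition. For poor penetration, compare an intact ring with one dispersed before staining, washing the latter by centrifugation.

If either applies, make attached protein your main measurement, supported by 16S and microscopy, and explain why crystal violet underreports here. Run flocculant-only blanks through the protein assay too, if you haven't. Two independent measurements and a visible ring are good grounds for carrying on.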